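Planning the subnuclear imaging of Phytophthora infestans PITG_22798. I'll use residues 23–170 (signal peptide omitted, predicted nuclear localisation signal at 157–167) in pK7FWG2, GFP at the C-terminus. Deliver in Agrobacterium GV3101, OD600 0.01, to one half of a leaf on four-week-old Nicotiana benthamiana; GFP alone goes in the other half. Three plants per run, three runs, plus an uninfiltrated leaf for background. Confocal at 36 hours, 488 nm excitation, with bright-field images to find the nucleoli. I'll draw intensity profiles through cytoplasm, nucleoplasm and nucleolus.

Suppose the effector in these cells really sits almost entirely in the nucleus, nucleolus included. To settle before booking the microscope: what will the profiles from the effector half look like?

The profiles should sit near background in the cytoplasm, rise steeply at the nuclear edge, and stay high across both nucleoplasm and nucleolus. Whether the nucleolus forms an extra peak depends on how strongly the effector concentrates there. GFP alone should give clear cytoplasmic signal and bright nucleoplasm with a nucleolar dip.

At roughly 45 kDa, could the fusion simply diffuse through nuclear pores and resemble the control? Some diffusion is possible, but that alone would neither empty the cytoplasm nor fill the nucleolus, so the halves will still differ. The low inoculum should give scattered, modestly expressing cells at 36 hours, which suits single-cell profiles. I can book the microscope.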